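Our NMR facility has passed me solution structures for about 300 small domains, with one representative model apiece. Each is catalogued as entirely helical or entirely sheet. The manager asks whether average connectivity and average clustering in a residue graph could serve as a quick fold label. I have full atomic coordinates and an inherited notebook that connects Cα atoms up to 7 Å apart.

A quick run would probably declare the two averages useless, when the fault would lie with the 7 Å setting. That reach produces triangles in either fold. Helices have the same basic geometry in solution as in crystals, so I expect their triangles to stand out around 5.5 Å and disappear by 5.0 Å.

I will therefore make the notebook loop over 5.0–8.5 Å, with closely spaced values between 5 and 6 Å and adjacent residues always connected. Each pass needs mean degree, which is twice the links divided by the residues. It also needs mean clustering, which is the fraction of each residue's neighbour pairs that are linked, averaged over the domain. Logistic regressions on training families will decide the distance. Untouched families will give me an accuracy for each fold.

Support for this approach comes from high-resolution, ligand-free crystals, so I cannot assume it transfers. Small coordinate errors could matter in such a tight window. I will request the other ensemble members, see whether their labels agree, and tell the manager which distances work.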